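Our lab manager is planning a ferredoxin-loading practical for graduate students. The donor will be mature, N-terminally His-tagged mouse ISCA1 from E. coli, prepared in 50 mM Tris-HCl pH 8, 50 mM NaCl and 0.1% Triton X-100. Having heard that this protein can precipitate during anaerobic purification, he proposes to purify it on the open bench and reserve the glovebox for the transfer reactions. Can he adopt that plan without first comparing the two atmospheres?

Yes. This construct in this buffer can precipitate anaerobically, for reasons that remain unclear, whereas purification in air gives nearly one [2Fe–2S] cluster per dimer. That protein loads apo-ferredoxin in anaerobic reactions. A comparison would become worthwhile if he changed the protein, tag or buffer.

Routine batch checks still apply, since ISCA1 does not load and transfer equally well in every lab's hands. He should look for 320 and 420 nm bands, measure just under one iron and one sulfide per monomer, and rehearse one transfer. He should go ahead on the bench.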